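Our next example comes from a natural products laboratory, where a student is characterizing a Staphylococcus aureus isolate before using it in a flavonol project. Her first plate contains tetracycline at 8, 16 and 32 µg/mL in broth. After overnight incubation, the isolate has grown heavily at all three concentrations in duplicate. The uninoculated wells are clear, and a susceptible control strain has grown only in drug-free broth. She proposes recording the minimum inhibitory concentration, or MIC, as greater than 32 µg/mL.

Should we let her write that? Recall when growth in a few strong wells can mislead us. With some flavonols, S. aureus is inhibited over a narrow band and grows again at two to four times the MIC. Other flavonols need larger amounts or kill outright, and laboratories get differing results. You check those compounds on your own strain, in twofold steps from about 8 to 512 µg/mL, looking at every well.

Now look at what is in her plate. It is tetracycline. Its inhibition of growth rises with concentration in the ordinary way over this range. We have no reason to think that an isolate thriving at 8, 16 and 32 would be stopped by 1 or 2. The flavonols she plans to use later have no bearing on these wells.

So we make the routine checks. Her broth was sterile, the drug stopped the susceptible strain, and her duplicates agree. She should write "tetracycline MIC > 32 µg/mL" and move on, with no extra dilutions or growth curves.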